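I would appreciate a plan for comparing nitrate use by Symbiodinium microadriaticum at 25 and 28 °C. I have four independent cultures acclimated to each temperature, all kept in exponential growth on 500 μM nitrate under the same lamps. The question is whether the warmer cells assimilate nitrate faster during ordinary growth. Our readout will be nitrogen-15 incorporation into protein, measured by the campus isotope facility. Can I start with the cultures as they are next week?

Yes, use them as they are. Steady growth on nitrate causes trouble when the readout is a nitrate reductase western blot, because the band can be faint or absent in cells that are assimilating nitrate. Getting a reliable band then takes nitrogen starvation and a few hours of renewed nitrate in the light. You are measuring incorporated isotope, which accumulates whether or not an antibody could detect the enzyme. Starving your cells would turn this into an experiment on recovery.

1. Collect an unlabelled sample from every culture to establish its starting isotope abundance, and measure the nitrate in the medium.
2. At the same point in the light period, add enough labelled nitrate to bring the nitrate pool to about 10 atom percent nitrogen-15. Calculate the actual enrichment for each flask.
3. Keep the usual temperatures and lighting. Sample immediately, to check for carryover of label, and again after one, two and four hours.
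4. Chill and rinse the cells promptly. Break them in a buffer without nitrogen-containing ingredients, then precipitate and wash the protein to remove unassimilated nitrate.
5. Dry and submit the samples, having asked the facility beforehand how much nitrogen each must contain.
6. Calculate the newly incorporated fraction as f = (sample abundance − starting abundance) / (nitrate pool abundance − starting abundance), with every abundance in atom percent nitrogen-15.
7. Plot f against time for each culture. While f is small and the rise is linear, the slope estimates incorporation per unit of protein nitrogen per hour. Check for an initial lag as internal pools become labelled, and extend the sampling if necessary.
8. Compare the slopes between temperatures, treating each culture as one replicate, and report the difference with its confidence interval.

A reliably steeper slope at 28 °C would support faster incorporation of nitrate nitrogen into protein during that part of the day.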